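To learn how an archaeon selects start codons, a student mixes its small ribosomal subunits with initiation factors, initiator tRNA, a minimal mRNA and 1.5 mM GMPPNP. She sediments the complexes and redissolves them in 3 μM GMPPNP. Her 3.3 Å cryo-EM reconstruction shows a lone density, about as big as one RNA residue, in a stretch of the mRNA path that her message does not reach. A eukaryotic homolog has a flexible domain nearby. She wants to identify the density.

1. What is the customary approach, and why does it fall short? One consults homologs and the final buffer, which overlooks nucleotide persisting from the 1.5 mM incubation.

2. What should she try first? She should fit GMPPNP, seeking base stacking and phosphates beside positive charges. Unoccupied RNA sites can accommodate nucleotides, and a domain would be far larger.

3. What would a good fit mean? It would indicate a probable reconstitution artifact, with no mechanistic implication. Support for this effect is limited, so she should see whether replacing GMPPNP changes the density.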